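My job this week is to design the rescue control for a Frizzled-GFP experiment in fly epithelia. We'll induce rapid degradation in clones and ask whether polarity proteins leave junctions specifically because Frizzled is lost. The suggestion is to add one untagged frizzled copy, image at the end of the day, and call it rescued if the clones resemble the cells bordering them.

That resemblance could mean both groups were disturbed. Sequestering tagged Dishevelled releases Prickle despite untagged protein, and in distal neighbors too. Nulls don't show it, and after cleavage it passes within an hour. Whether Frizzled degradation does this is something I must check. I'll degrade quickly in clones carrying both forms, fix immediately and an hour later, and stain several partners inside and on each side, alongside uninduced, induction-only and degrader-without-target animals. If partners move, I'll reject that copy as a rescue. If bordering cells respond, I'll compare against separate animals.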